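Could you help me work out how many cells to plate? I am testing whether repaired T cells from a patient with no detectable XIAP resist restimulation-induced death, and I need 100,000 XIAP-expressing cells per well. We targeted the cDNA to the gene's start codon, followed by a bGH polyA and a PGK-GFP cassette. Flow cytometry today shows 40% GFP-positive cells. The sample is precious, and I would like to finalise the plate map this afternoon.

Most people would divide 100,000 by 0.40 and plate 250,000 cells. Those wells could contain almost no XIAP. PGK makes GFP whether or not the cDNA is expressed, and a promoter just downstream may suppress the native promoter even across a polyA. The evidence is limited to another gene and promoter, so test your donor first.

Stain an aliquot for XIAP beside healthy, unedited patient and donor-only cells. Subtract the unedited background and compare intensity with healthy cells. Then use this formula:

Cells per well = 100,000 / measured XIAP-positive fraction.

Your original plate map holds only if that fraction divided by 0.40 is near one. If it is near zero, no practical cell number will work, and sorting green cells will not help either.

In that case, measure integration by ddPCR with one primer outside the homology arm. If correct insertion is common, switch to cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. GFP then depends on the transcript that makes XIAP. Check that the AAV genome stays below about 4.7 kb, restain, and recalculate.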